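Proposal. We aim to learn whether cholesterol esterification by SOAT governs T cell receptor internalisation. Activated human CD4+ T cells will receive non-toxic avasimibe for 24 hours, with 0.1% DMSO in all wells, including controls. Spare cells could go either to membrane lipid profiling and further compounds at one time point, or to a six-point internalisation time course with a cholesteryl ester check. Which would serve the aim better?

Review. Solvent effects on membranes are the standard objection, but DMSO is equal throughout. My concern is the step from "this drug changes it" to "this enzyme governs it". Small molecules can affect pathways that they were never designed for, and describing the resulting phenotype in finer detail doesn't identify its source. Your time course could yield excellent kinetics, backed by falling esters, for a process in which SOAT has no part.

Take the first option. Avasimibe also reduces glucosylceramide synthase (GCS) activity in these cells, raising plasma membrane ceramide and lowering hexosylceramide on a scale similar to the GCS inhibitor D-PDMP. This rests on limited pharmacological evidence, and its bearing on internalisation is unknown.

Profile esters, free cholesterol, ceramide and hexosylceramide. Sphingomyelin cannot replace the last two. Within each donor, divide the treated membrane hexosylceramide/ceramide ratio by the vehicle ratio, and follow up values consistently below one with a lysate GCS assay.

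Make the further compounds pactimibe, a SOAT inhibitor that spares GCS, and eliglustat, a selective GCS inhibitor. Resemblance to D-PDMP alone would settle nothing, given its own off-target effects. Dose pactimibe to match avasimibe's ester depletion without toxicity, and measure internalisation in all arms together. Favour GCS if only eliglustat reproduces the effect, and SOAT if only pactimibe does, with sphingolipids unchanged.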